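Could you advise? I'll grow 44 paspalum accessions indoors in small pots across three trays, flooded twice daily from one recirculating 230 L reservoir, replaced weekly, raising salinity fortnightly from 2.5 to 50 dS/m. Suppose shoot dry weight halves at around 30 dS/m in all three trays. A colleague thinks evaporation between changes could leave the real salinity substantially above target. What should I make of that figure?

Let's sit with a root in one of these pots. Twice a day, solution floods in, mixes with the water around it and drains away. Through the week, leaves and wet surfaces lose water while nearly all the salt stays behind, so each flood is slightly saltier until the reservoir is replaced. Your colleague has the direction right, and we need to work out the size.

For our root to meet 40 dS/m when we intended 30, the system must lose at least a quarter of its water, nearly 60 L, and even then it would get there only at the week's end. As a rough estimate, three trays of small pots present about a square metre, losing 2 to 4 L a day indoors, with salt-stressed plants transpiring less. That is 14 to 28 L a week from 230 L. Without any topping up, the salt is about 6 to 14% more concentrated on the last day, and about half that on average. Since the shoot builds its weight across the whole fortnight, it responds to something like 31 to 32 dS/m.

What happens during the wait between floods? Our root draws on a small store of water, so the salt around it climbs for some hours. The next flood largely resets that, however, which limits any lasting build-up unless the pots dry markedly or fail to wet through. The plant we harvest has therefore been repeatedly returned to nearly the intended salinity.

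We can take the figure as it stands: under this stepped regime, shoot dry weight halves at an irrigation salinity of about 30 dS/m, with evaporation probably adding only one or two units. The trays share a reservoir, so their agreement doesn't test drift, but a conductivity reading just before a weekly change will give your colleague the actual amount.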